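A test that needs two things to happen will miss samples in which only the first does.

Bacterial viruses offer one example. To leave a visible hole in a layer of bacteria, they must both reproduce and spread through the agar. Some manage only reproduction, which is revealed by counting their offspring in liquid culture.

The enzyme CYP11B1 offers another. To register in the usual concentration assay, it must both be present and accept an electron so that carbon monoxide can bind. Only some of it does, whereas measuring the substrate-bound enzyme's own absorbance avoids that hurdle.

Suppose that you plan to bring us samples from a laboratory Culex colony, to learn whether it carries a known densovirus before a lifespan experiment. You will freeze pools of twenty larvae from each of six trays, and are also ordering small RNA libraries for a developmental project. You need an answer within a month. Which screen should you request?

Reusing those libraries would make yours a two-part test, liable to the same omissions. The virus must be there, and the larvae must process its RNA, much as the phage must spread or the enzyme accept its electron. An infected colony could pass as clean.

Cultured mosquito cells can carry densovirus persistently with essentially no viral small RNAs, although another stock of the line has many. Whether your larvae could do so is uncertain, and deeper sequencing cannot find molecules that were never made.

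Request direct testing of every pool. We recommend PCR on extracted DNA and RT-PCR on random-primed cDNA, each with two viral targets and a host control. Set aside material before size selection, and regard pools without viral reads as undetermined until those results arrive.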